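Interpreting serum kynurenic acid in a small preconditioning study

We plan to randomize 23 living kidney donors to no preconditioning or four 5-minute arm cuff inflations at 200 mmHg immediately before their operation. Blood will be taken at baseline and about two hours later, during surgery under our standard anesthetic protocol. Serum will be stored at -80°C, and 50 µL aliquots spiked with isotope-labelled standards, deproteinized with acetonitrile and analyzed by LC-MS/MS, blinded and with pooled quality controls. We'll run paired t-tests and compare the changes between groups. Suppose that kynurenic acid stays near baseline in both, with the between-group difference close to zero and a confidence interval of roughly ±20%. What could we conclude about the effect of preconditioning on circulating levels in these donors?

LC-MS/MS with isotope-labelled standards corrects for extraction losses and ion suppression, so it should readily detect a substantial change in serum kynurenic acid. Randomization then makes the between-group difference in change an estimate of what preconditioning adds.

Anesthesia and surgery are both under way at the second draw, so could they hide a rise? Any general shift they cause is shared by both groups and cancels in the comparison, and the stable control values suggest little shift anyway. They would have to block the response to the cuff specifically. Even then, the result would correctly describe donors having this operation under your protocol, who are the people you are asking about.

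You could conclude that preconditioning produced no substantial change in circulating kynurenic acid at about two hours in these donors. The confidence interval argues against a rise or fall much greater than 20%, while leaving smaller effects possible. Report that difference and its interval as the main result, since they are more informative than the nonsignificant paired tests.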